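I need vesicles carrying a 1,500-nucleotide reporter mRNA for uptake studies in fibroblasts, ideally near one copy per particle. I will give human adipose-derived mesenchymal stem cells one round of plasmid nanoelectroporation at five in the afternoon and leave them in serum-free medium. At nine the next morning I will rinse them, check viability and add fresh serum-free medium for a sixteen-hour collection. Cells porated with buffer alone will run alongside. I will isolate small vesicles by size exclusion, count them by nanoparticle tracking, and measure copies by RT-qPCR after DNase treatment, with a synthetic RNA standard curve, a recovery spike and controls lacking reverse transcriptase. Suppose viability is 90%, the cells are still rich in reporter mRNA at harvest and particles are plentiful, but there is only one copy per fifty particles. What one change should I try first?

The cells are alive and full of reporter mRNA, so failed delivery or transcription is an unlikely reason for the low loading. The standard curve and recovery spike should expose a fiftyfold loss in extraction or reverse transcription. Leftover plasmid would push my estimate upward, and the DNase treatment and controls lacking reverse transcriptase cover that anyway. Nanoparticle tracking does count things other than vesicles, but serum-free medium and size exclusion reduce that contribution. I am inclined to believe the number for the sample I collected.

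That sample, though, contains only what was released between sixteen and thirty-two hours after poration. Plasmid transcription can begin within hours, and the membrane injury and calcium entry that stimulate vesicle release are transient. The period when abundant new transcript coincides with stimulated vesicle production could therefore fall largely overnight. Those vesicles would be in the medium at nine the next morning, when I remove it and rinse the cells.

What would I see if I had discarded the best material? The recovered cells would continue to release ordinary vesicles, giving plenty of particles. They would also remain rich in reporter mRNA, since the plasmid persists and only a small share of the transcript is exported. Few of those later particles would need to contain it. All of that fits, so high cellular expression at harvest does not show that I collected at the right time.

The alternative is that a 1,500-nucleotide message enters small vesicles inefficiently at any time. That is quite plausible, and I would not count on timing to close the entire fiftyfold gap. But a packaging system means new constructs, and stronger poration risks viability, whereas the overnight medium is already being produced.

I will move the collection to the first sixteen hours after poration, keeping the later collection from the same cells for comparison. Because the early medium will contain more material leaked from injured cells, I will count copies as packaged only if they resist RNase without detergent and disappear with it.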